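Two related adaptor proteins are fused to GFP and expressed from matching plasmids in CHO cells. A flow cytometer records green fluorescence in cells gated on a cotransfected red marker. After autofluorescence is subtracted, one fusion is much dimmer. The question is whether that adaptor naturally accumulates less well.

Write each signal as S = P × V × I, where P reflects the protein, V the vector, and I their particular pairing. Dividing within one vector gives R = (P₁/P₂) × (I₁/I₂). V cancels, but the pairing terms remain, however many cells are counted, and they could explain the entire gap.

Therefore, measure both fusions in another backbone with a different 5′ untranslated region, preserving tags and Kozak sequences, to obtain R′. In R′/R the protein terms cancel, so a reproducible departure from one demonstrates vector dependence. An unchanged ratio supports an intrinsic difference without proving it.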